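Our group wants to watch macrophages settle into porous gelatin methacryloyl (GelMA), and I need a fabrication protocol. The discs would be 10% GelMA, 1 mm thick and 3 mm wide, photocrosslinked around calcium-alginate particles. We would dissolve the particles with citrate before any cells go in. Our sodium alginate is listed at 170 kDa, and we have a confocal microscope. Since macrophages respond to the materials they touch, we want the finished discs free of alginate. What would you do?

Establish first that the alginate actually leaves. Loose gels of 170 kDa alginate dissolve in citrate within 20 minutes, but GelMA discs of your size still hold some after two days. Heat-shortened alginate, about 16 kDa, clears from them in 48 hours by fluorescence. Not every lab gets the same result, so begin with a fluorescein-labeled portion of your own stock.

1. Gel 20 mg/mL alginate in 13 mg/mL calcium chloride. Blend for 30 seconds, spin at 1,000 rpm for five minutes and discard the supernatant.
2. Add 16 g of wet particles per gram of dry GelMA to 10% w/v GelMA containing LAP photoinitiator at 2 mol% of the crosslinkable groups.
3. Cast full-size discs and alginate-free blanks. Chill at 5 °C for 15 minutes, then expose for ten minutes at 365 nm and 10 mW/cm².
4. Confirm that the labeled discs clearly outshine the blanks.
5. Soak both for 48 hours at 37 °C in phosphate-buffered saline with 55 mM sodium citrate. Rinse and image their centers with the original settings.

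If the difference disappears, your stock will do. Otherwise, stir a covered 20 mg/mL aqueous solution of it at 80 °C for three days, dialyze against water at a 3.5 kDa cutoff and freeze-dry. Label some and repeat the five steps. Expect the porous discs to be over ten times softer than solid ones.

"How much can I trust the heated material, and what if it still glows?"

It works in small discs like these, although matching the blank only means that any residue is below what your imaging detects. Adopt it if it passes and the stock doesn't. If both fail, try a thinner disc or a longer soak before seeding. Those are unproven fixes, so image again. If alginate still remains, use a different pore former for the macrophage work.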